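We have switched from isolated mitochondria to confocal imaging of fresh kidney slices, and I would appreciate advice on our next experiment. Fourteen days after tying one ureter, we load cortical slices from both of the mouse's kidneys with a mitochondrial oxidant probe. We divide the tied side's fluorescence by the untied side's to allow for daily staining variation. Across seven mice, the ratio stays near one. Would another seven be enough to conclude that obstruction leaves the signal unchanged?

More mice would tighten that ratio without answering your question. If the signal doubled in both kidneys, the ratio would still be one. The untied kidney works harder and is exposed to the same circulating signals, so its mitochondria may also be disturbed by day 14.

Divide your next cohort between ligation and sham surgery. In every imaging session, include tied, untied and time-matched sham kidneys, with identical slice thickness, probe loading and microscope settings. Average the fields within each kidney and account for session in the analysis.

Estimate tied versus sham for the effect of obstruction, untied versus sham for the change in your former reference, and tied versus untied paired by mouse. Give each a confidence interval. Use the untied side as a normal reference only if its interval against sham rules out a difference that would matter, and repeat this check for each probe. Limited findings in isolated mitochondria cannot tell you what slices will show.

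Describe your existing data as showing no detected difference between sides, with a bilateral change still possible.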